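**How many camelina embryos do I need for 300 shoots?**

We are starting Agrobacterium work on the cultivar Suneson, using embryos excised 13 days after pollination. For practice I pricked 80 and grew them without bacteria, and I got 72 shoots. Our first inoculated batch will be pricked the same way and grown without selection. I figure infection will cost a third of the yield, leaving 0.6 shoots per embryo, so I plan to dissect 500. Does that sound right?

You may be dissecting several times more than you need. Infection costs shoots in many tissues, but in pricked immature camelina embryos, inoculation can raise the count by a factor of two or three. It seems to do little without the wound, so you have to test them together.

Prick at least three dishes of 20 embryos and immerse them straight away in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Hold a 450 mbar vacuum for three minutes, vent slowly, wait twelve minutes, and blot. After 48 dark hours at 21°C, take them through ten weeks of regeneration on 150 mg/L Timentin without hygromycin. Include pricked-only and pricked, mock-inoculated dishes to see whether there is a gain and whether handling explains it.

Then divide 300 by the inoculated group's shoots per starting embryo. At a provisional three each, that is about 100 embryos, while your 500 could leave you rooting 1,500 shoots. The evidence is slim, so confirm it with your cultivar and strain before scaling down, and do not carry the figure into selection.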